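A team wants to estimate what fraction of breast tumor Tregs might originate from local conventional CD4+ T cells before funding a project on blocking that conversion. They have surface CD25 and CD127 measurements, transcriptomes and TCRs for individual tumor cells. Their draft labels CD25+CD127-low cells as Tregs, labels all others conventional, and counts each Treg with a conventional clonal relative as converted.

Which cells could inflate the estimate?

Tumor CD25+CD127+ cells can resemble activated Tregs and share many clones with them, so supposedly conventional relatives may already be Treg-like.

How should the team recalculate?

They should separate these cells and, because evidence is limited, check FOXP3, CCR8, LAYN and CTLA4 against both other populations. For each patient, they should sum within-Treg frequencies of clones shared with CD25-negative cells, then separately with double-positive cells.

Does either sum measure conversion?

No. Sharing indicates common ancestry but cannot establish direction.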